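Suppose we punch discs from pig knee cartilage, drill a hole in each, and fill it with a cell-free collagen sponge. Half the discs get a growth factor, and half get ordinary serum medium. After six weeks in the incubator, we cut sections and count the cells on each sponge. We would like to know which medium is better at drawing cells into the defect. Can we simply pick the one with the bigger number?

Implant counts can rise as cartilage deteriorates. In bovine explants, untreated discs can show both more surface erosion and more implant cells than those given TGF-β1, although nobody has shown that erosion supplies the cells. Labs differ in what they find, so check your pig tissue. On every section, blind to medium, count the cells and grade the articular surface against fresh cartilage, from 0 for smooth to 3 for completely lost. Report both, unadjusted. If surfaces are equally intact, compare the counts. If erosion differs, don't name a winner from counts alone.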